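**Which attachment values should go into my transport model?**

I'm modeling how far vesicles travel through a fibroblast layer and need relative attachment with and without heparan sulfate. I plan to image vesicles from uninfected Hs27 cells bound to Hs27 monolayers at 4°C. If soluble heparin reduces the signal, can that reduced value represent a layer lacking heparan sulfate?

**Best answer:** Take that value from heparinase-digested cells, with heparan sulfate loss confirmed by immunostaining. Although these preparations bind heparin and it partly blocks them, stripping heparan sulfate from the cells or the vesicles boosts cold attachment about 2- to 2.5-fold. Your shortcut could therefore reverse the effect in your model.

Results aren't uniform across labs, so check yours with paired mock and digested monolayers at equal vesicle doses. Use identical, unsaturated settings that accommodate a several-fold rise or a fall. Cold binding doesn't measure uptake, so enter the digested-to-mock ratio in the attachment term only.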